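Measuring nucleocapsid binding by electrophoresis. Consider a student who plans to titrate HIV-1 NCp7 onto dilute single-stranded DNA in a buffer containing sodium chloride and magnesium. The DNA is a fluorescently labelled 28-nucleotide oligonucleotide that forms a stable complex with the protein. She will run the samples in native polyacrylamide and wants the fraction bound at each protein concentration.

NCp7 makes DNA run ahead of its free position when it compacts a long, dilute single-stranded circle, such as M13, and the sample is run in agarose. A strand of 28 nucleotides has no large coil to shrink. Its stable complex moves more slowly through polyacrylamide than the free probe, so the ordinary reading applies. The student should include a protein-free lane, subtract background, and measure the free and retarded bands. She should then calculate the fraction bound as retarded signal divided by the sum of retarded and free signal.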